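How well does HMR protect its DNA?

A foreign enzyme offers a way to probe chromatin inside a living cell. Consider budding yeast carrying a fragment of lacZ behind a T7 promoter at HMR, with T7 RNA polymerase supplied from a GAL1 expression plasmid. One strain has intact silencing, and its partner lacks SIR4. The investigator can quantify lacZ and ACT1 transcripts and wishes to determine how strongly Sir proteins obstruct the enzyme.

The answer depends on how long the polymerase has been present. Repression is on the order of a hundredfold soon after induction, but continuous galactose growth allows enough escape to leave only a fewfold difference.

Therefore, raise cells to mid-log phase in raffinose before supplying 2% galactose. Harvest at zero, 30 minutes, and 1, 2, 4 and 8 hours. Repression equals lacZ/ACT1 in the mutant divided by lacZ/ACT1 in the wild type. Quote it, with its time, when mutant RNA is abundant and wild-type RNA has barely risen, usually at two hours.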